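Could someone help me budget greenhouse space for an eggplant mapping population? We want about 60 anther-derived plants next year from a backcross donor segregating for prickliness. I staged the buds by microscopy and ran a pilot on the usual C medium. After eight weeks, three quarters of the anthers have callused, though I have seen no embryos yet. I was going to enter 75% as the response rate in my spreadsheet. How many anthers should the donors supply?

**Best answer:** Your budget needs an embryo yield, and yours is currently zero. Some genotypes make only callus on C medium, so extra anthers are unlikely to help. They may produce embryos directly on another medium, which you should test before booking space.

1. Confirm which anther length is richest in vacuolate microspores. Try 5.5–6 mm first, but check your donor.
2. Chill buds from young plants for 24 hours at 4 °C, then surface-sterilise them.
3. Prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, without auxin. Plate three replicates of 15 anthers, concave side down, on this and on C medium.
4. Give eight days of darkness at 35 °C, then move to 25 °C with 16 hours of diffuse light daily.
5. After induction, subculture every 15 days on R medium: 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.
6. Inspect from the first week, verifying globular structures by sectioning. Cotyledonary embryos may appear within a month. Move them to the step 3 recipe without zeatin riboside.
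7. Count embryos separately from callus. Exclude abnormal and albino structures and the somatic callus at the filament.
8. Divide target embryos by normal embryos per plated anther. Expect roughly two in five to become acclimatised plants, so 60 plants require about 150 embryos. A pilot yield of 0.5 would mean 300 anthers, whereas 0.2 would mean 750.
9. Check ploidy by flow cytometry. Most plants will probably be haploid and need doubling, so allow for further losses. Genotype markers heterozygous in the donor, expecting under about 5% heterozygosity in doubled haploids.

Support for this recipe is limited to one family, laboratory and season, so trust your pilot. Several ingredients differ between the media, and any gain cannot be credited to zeatin riboside alone.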